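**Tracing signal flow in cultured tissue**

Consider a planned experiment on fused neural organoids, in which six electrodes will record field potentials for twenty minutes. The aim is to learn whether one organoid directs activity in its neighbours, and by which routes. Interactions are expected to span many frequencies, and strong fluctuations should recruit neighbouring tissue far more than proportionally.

Broadband coupling that may be nonlinear calls for partial mutual information on mixed embedding (PMIME). Linear measures can do worse than omit such coupling. When one driver has two quadratic links in a five-channel model, partial directed coherence (PDC) marks many absent connections as significant. PMIME approximates the true network. Agreement between laboratories is incomplete, and the effect must be checked for organoids.

Calculate PMIME by nearest-neighbour estimation, searching 5 samples back, or further for slow pathways. Each nonzero value defines an edge. Set this graph beside PDC's, tested at p < 0.05 with 100 phase-shuffled surrogates.

Next, count spurious and missing edges in about 100 synthetic recordings of matching size and spectra. Include one version with two plausibly strong quadratic links from one source, and one wholly linear version. PDC remains usable for linear edges if spurious ones are uncommon in both. Failing that, accept standardised channels with iterative amplitude-adjusted surrogates only if they achieve this and preserve real linear edges. Otherwise choose PMIME, recording the network as unresolved when neither method passes.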